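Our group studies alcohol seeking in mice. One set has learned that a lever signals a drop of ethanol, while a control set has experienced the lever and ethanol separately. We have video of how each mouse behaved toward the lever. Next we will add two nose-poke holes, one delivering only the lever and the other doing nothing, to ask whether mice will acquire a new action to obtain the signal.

Most people would test once. Yet in rats, ethanol-cue reinforcement can appear only on some later days, and only in lever-engaging animals (sign-trackers). Identify these from your videos, run about four daily tests without ethanol, and compare active-minus-inactive pokes across days between paired and control mice, and between sign-trackers and other paired mice.

Briefly habituating animals does not assure an immediate effect, and blaming exploration remains speculative. This delay rests on one laboratory's rats, while others commonly detect food-cue reinforcement in a single session, describing no habituation. Verify the time course in your mice.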